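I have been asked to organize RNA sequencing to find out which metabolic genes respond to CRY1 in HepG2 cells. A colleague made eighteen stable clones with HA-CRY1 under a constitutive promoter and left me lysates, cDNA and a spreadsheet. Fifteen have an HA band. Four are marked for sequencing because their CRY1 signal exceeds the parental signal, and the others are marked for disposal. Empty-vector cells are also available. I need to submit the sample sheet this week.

Those four clones were chosen for their abundance of a protein that represses its own production. CRY1 inhibits CLOCK-BMAL1, cutting both native CRY1 and the PER proteins that shield it from degradation. A clone can have over ten times the mRNA, repress its targets well, and still hold less CRY1 than its parent. Some of my best sequencing material could be marked for disposal, so all fifteen HA-positive clones go back into consideration.

Before filling in the sheet, I will do the following.

1. I will verify that each HA band is full length, accepting faint ones.
2. I will run equal loads far enough to separate tagged from native CRY1, expose for signals at or below parental, and record both bands and their sum. A weaker native band is encouraging. The sum will exclude nothing.
3. I will measure DBP in all fifteen and both controls. ΔCt is the DBP Ct minus the reference Ct, ΔΔCt is the clone's ΔCt minus the control's, and relative expression is 2^(−ΔΔCt). I need a stable reference outside glycolysis, which CRY can repress.
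4. I will look for reduced PER1 and PER2 proteins and increased BMAL1.
5. I will rank clones by that pattern and by repeatable DBP repression beyond the scatter of control replicates, dropping those without a response.

The metabolic genes we hope to discover must play no part in this choice. For clones with little protein, I will check total CRY1 mRNA for silencing and see whether HA could mask the antibody's epitope. Evidence for the protein decrease is limited and faster degradation is unproven, so my own blots will have to show whether it happens here.

Then I can submit several independent responding clones and both controls, all grown in the same format, under the label "increased CRY1 activity."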